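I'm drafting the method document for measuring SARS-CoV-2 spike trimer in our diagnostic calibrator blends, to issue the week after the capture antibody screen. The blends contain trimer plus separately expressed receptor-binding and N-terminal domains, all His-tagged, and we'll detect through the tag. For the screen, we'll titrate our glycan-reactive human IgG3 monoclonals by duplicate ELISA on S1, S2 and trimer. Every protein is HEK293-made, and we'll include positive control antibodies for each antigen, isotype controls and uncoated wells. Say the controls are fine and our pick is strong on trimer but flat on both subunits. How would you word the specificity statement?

In the finished assay, anything that the antibody captures and that carries a His tag will be reported as trimer. All three components have the tag, so specificity rests entirely on the capture antibody ignoring free RBD and NTD. Neither appears in your screen.

S1 contains both sequences, which would make it a reasonable stand-in for many protein epitopes. Your antibodies recognise glycans, however, and those depend on how accessible each site is to processing enzymes during secretion. Trimer, S1 and an isolated domain can leave the same HEK293 cells with different sugars at the same position. The shared host removes a species difference without making them equivalent. Strong trimer binding could therefore reflect retained oligomannose or a dense glycan cluster, with no requirement for trimeric structure as such. Free domains may well be more fully processed and bind poorly, but a flat S1 curve cannot establish that.

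The format changes too. In the screen, antigen is adsorbed to plastic, where a glycan patch may be hidden. In use, it is free in solution above a dense antibody layer, which may retain even weakly binding material, especially aggregates. Your positive controls show that each antigen coated, and the isotype and uncoated wells address nonspecific sticking, but none tests this route. A captured domain could add signal or displace trimer.

For now I would write: "The capture antibody bound HEK293-expressed spike trimer, with no detectable binding to S1 or S2 by antigen-coated ELISA over the concentrations tested. Cross-reactivity with free RBD and NTD has not been established."

Before issuing it, run the actual RBD and NTD lots through the sandwich assay at their highest blend concentrations, alone and added to a low trimer standard. If they read as blank and leave trimer recovery within tolerance, replace the second sentence with that finding and the concentrations. If either interferes, choose another capture antibody before claiming to measure trimer in blends.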